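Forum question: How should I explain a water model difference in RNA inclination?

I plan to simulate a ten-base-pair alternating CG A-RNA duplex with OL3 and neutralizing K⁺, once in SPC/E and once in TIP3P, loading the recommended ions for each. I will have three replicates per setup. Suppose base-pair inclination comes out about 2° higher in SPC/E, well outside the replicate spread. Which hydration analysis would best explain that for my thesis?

Best answer: Hold off on the hydration analysis, because your two setups also have different potassium parameters. Expect a gap of 1–2° in this duplex, with much of it coming from the ions. Water contributes too, but the exact shares are not established.

Add two setups: SPC/E with the TIP3P ions, and TIP3P with the SPC/E ions. Keep box size and ion numbers identical across all four. A workable length is 1 μs per run. Average inclination over your central six base pairs, dropping two at each end.

Write I(w,p) for the mean in water w with ion set p, using S for SPC/E and T for TIP3P. The average ion effect is [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. Subtract that from I(S,S) − I(T,T) to get the average water effect.

In your thesis, credit the ions if inclination follows the ion set, and water if it stays with the water model. If it lands in between, or the two swaps disagree beyond replicate noise, credit both.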